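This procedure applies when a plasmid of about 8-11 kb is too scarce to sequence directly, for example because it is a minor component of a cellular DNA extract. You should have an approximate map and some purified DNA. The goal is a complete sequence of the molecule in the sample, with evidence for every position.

1. Design inward-facing primers in unique sequence, with 5′ ends about 130 bp apart and binding sites that do not overlap. The customary outward pair hides about 50 bases under oligo sequence.
2. Per 10 µL, combine GXL buffer, 0.25 U PrimeSTAR GXL, 200 µM dNTPs, 0.25 µM of each primer and up to a few nanograms of DNA. Keep this enzyme, as others are untested.
3. Heat at 98°C for 30 seconds. Run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
4. Purify the upper band from a 0.7% gel. Although you might expect only the short amplicon, the entire circle plus 130 bp forms too, only slightly less efficiently than an outward product. If it is faint, titrate template and lengthen extension.
5. Sequence, assemble de novo, trim terminal primers and merge the duplicated ends.
6. Read each primer site from reads that pass its primer's 5′ end, since these represent the internal copy. Confirm mixed calls independently, because the short product might introduce oligo sequence there.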